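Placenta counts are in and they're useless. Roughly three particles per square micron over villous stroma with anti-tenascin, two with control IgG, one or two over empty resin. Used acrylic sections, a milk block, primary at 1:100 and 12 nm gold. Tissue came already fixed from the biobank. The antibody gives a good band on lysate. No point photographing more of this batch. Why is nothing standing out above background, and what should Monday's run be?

My best bet is that fixation or embedding has masked the epitope. Your counts show essentially no specific labeling, and a blot only proves that the antibody recognizes denatured protein. It may also be unsuitable for tissue or too dilute. Alternatively, you may have sampled villi with little tenascin, which is patchy at term.

Before Monday, ask the biobank about fixative, time in fixative and gestational age. Then make the run a small diagnostic one.

1. Screen 0.5 to 1 µm sections from the same blocks by immunofluorescence, with and without retrieval. Try 10 mM citrate at pH 6 and Tris-EDTA at pH 9, each at 95 °C for 10 to 20 minutes, on adhesive slides. Include stem villi and, if available, similarly processed umbilical cord as a positive control.
2. Take the best condition to thin sections of a positive region on nickel grids. Prepare spares, since heating can lift sections.
3. Quench with 50 mM glycine for 15 minutes and block with 1% BSA, because milk can suppress weak labeling.
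4. Try the primary at 1:10, 1:30 and 1:100 overnight at 4 °C, with control IgG at matched concentrations. Follow with gold at about 1:20 for an hour, checking that it recognizes the primary's species and class.
5. Include a proven primary from the same species, such as anti-collagen IV, to test the gold.

If fluorescence works but both primaries fail on grids, replace the conjugate. If only tenascin gold stays weak, try 6 nm or enhanced ultrasmall gold.

If the resin sections stay dark, stain frozen or retrieved paraffin placenta. A signal there points to processing, so seek fresh tissue fixed for one to two hours in 4% formaldehyde with at most 0.1% glutaraldehyde. If a known positive tissue is also dark, switch to an antibody validated for paraffin sections. Resume counting once stromal labeling is several times the IgG control.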